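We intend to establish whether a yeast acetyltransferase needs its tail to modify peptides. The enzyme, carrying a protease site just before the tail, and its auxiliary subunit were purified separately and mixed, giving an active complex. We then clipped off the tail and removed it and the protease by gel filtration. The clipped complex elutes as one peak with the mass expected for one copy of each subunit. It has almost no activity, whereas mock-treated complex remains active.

The primary comparison will be clipped against mock-treated complex, and a loss of activity will be taken at face value.

An inactive truncation deserves suspicion when it was synthesized without its partner. It may have needed the partner as a chaperone, and adding the partner later can give binding without restoring function. Co-expressing the truncation is the way to test for that. In this design, the tail was still attached while the working complex assembled, and the subunit remained bound after cleavage. The tailless enzyme was therefore never left unprotected, and co-expression is unnecessary.

We will confirm cleavage at the intended site and quantify both subunits on a calibrated gel. Initial rates will be measured at matched enzyme concentrations, with enough extra auxiliary subunit to prevent dissociation on dilution. After subtracting background, we will report the clipped rate as a fraction of the mock-treated rate across independent digests. A fraction near zero will support a requirement for the tail in peptide acetylation in vitro. Its importance in living yeast will remain a separate question.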